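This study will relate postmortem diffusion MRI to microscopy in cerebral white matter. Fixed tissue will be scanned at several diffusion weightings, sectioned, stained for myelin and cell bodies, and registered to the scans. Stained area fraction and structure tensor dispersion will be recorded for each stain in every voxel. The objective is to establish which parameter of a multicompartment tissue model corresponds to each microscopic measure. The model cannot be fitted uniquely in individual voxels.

**Primary analysis.** All four centred stain metrics will enter one regression, with an intercept, predicting each shell's spherical mean and l=2 anisotropy. Joint entry is essential because myelin density often falls as dispersion rises. An unadjusted dispersion slope then includes a slight change in the mean, which can decisively favour an exchange of intra-axonal for extra-axonal fraction.

**Attribution.** Each coefficient will be scaled by its metric's 0.1th to 99.9th percentile range to give Δy, with bootstrap covariance C. Approximately 20,000 simulated parameter sets will supply the derivative mean μ and covariance Σ for each parameter or fraction exchange, conditional on the intercept. Candidates will be scored under N(aμ, a²Σ + C), integrated over positive and negative change sizes a, and normalised.

**Checks.** Because validation of this approach is limited, we will report metric correlations and repeat the attribution for each metric separately. A changed winner will be read as shared variance. Winners that match poorly on plots and chi-squared distance will be reported as unexplained, whatever their probability. Unstained features will remain unadjusted.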